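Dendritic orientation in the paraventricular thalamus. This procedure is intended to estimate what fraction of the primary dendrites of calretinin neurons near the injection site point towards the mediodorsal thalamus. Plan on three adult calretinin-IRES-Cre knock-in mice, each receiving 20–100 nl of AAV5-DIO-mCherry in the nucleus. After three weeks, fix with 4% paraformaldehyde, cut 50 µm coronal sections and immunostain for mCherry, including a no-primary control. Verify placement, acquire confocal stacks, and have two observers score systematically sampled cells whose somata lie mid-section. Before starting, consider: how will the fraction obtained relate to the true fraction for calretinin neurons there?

If I imagine this fraction coming out wrong despite good placement, a clean no-primary control and agreement between observers, my first suspect is cell identity. None of those checks shows that an mCherry cell contains calretinin, and Cre-independent expression or stray Cre activity could label others. But a knock-in follows the endogenous gene, adult injection avoids recording developmental expression, and leak from a DIO vector is usually sparse and faint. Calretinin neurons also predominate in this nucleus. Even if 5% of scored cells were wrong and their fraction differed by 20 percentage points, the estimate would shift by only one point. I can't make that a serious error.

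Next I wonder about sectioning, since both observers would miss the same severed dendrites. A 50 µm slice cuts away much of an arbor, which would matter greatly for length or distal targets. Here, though, I only need each primary dendrite's origin and initial direction. A soma roughly 15 µm across, lying mid-section, has about 17 µm of tissue above and below it. Even rostrocaudal dendrites should leave stumps that can be counted in the stack, and the direction towards the adjacent mediodorsal nucleus lies largely in the coronal plane.

Finally, dense labelling could hide thin dendrites or make passing ones look attached. To shift the fraction much, those mistakes would have to be both common and directional. Primary dendrites are the thickest processes, and their continuity with the soma can be checked through successive optical planes, so I expect mostly a little noise.

I therefore expect the measured fraction to approximate the true fraction for calretinin neurons near the injection site, without a substantial bias in either direction. I would define the angular sector for "towards" beforehand and score through the stacks, keeping steeply running stumps in the denominator.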